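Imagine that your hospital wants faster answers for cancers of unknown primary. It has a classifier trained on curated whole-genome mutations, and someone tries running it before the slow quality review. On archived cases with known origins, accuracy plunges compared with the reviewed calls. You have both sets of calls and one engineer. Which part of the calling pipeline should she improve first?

You might tell her to reduce errors everywhere. But scattered mistakes tend to leave the pattern readable, while one repeated, context-specific mistake can cause most of the collapse. So have her rank substitution classes by their excess in rejected calls over accepted and training calls, and inspect the neighbouring bases. She then removes each leading suspect by itself and reruns the same model. Divide the improvement by the whole gap. It could be around four-fifths, though that figure is thinly supported. Fix the biggest contributor first, and keep full filtering for patients.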